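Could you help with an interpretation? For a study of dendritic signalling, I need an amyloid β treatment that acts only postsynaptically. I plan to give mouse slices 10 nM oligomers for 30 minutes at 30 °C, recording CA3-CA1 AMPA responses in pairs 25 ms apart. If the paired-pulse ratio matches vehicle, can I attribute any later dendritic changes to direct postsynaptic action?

You would be clearing one side of a junction using a signal from the side you expect to disturb. A disturbed sensor can conceal a changed input. Here, oligomers may desensitize resting AMPA receptors, nudging the ratio up while greater release pulls it down. You could then mistake the consequences of extra glutamate for direct action on dendrites. That explanation awaits replication, and labs disagree over whether desensitization normally reduces the ratio, so check your own system.

A matching ratio would not show that release is intact. It can rise at your dose and fall at higher ones. Compare FM1-43 unloading in treated and vehicle slices before making the attribution. Back this up by blocking desensitization with 100 µM cyclothiazide in both groups, keeping time-matched slices without it to reveal the blocker's own effect.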